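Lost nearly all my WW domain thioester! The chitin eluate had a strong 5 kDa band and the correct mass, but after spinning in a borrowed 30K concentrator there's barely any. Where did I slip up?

Almost certainly it went through the membrane, because a 30K cutoff is far too large to retain a 5 kDa protein. Your band and mass show that expression and cleavage worked. If you still have the filtrate, put it on ice, as your thioester is probably in it.

1. Run equivalent fractions of eluate, filtrate and retentate on a Tricine gel, or check them by LC-MS. Don't rely on A280 alone, since oxidised thiol adds background.

2. If it's in the filtrate, concentrate it in a 2K or 3K device at 4 °C. Even 3K can leak a domain this small, so test a little first. Alternatively, acidify with TFA, purify on C18 with a water/acetonitrile gradient containing 0.1% TFA, and lyophilise. I'd favour that if you have an HPLC, since WW domains generally refold readily and thioesters keep well dry.

3. If neither fraction has it, it has probably precipitated or stuck to the membrane. Rinse the device with a little 6 M guanidinium chloride in phosphate at pH 6 and check by LC-MS. Anything recovered can be ligated in guanidine at pH 7.

4. Recheck the mass before ligating, especially if the filtrate sat warm or near pH 8. A MESNA thioester loses 124 Da on hydrolysis, and the resulting acid won't ligate.

If the filtrate has gone down the sink, wash the chitin column with another volume or two of cleavage buffer. A further night with fresh thiol may also release more if uncleaved precursor remains. Otherwise, repeat the same prep with the smaller cutoff, and keep every fraction until you've found the protein.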